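To follow families of genetically marked cells, biologists sequence the DNA beside each marker and match it to a reference genome. Insisting on a near-perfect match can erase the largest family, whose reads all fail together, possibly because its DNA differs from the reference there.

Electrophysiologists identify proton currents partly by the voltage at which they reverse. In very small immune cells, electrical leak shifts that reading, so the standard requirement would probably discard many valid recordings. In each field, a quality rule selectively removes one kind of real case.

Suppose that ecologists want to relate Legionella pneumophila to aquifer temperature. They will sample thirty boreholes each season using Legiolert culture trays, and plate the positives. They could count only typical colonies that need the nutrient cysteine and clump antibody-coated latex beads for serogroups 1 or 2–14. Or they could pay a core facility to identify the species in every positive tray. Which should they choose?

The first route also makes conformity a condition of being counted. Like the family's reads, a strain's colonies would fail together, and like the small cells, they would still be real. An aquifer dominated by that strain would look empty, distorting the temperature relationship.

Some groundwater L. pneumophila do fail both tests, for unknown reasons, growing slowly and sparsely without cysteine even when replated, and clumping neither latex. The ecologists should choose the facility. Typical colonies with this pattern should remain presumptive L. pneumophila until settled by qPCR for the mip gene, or by duplicate MALDI mass spectrometry with at least one score above 2.00.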